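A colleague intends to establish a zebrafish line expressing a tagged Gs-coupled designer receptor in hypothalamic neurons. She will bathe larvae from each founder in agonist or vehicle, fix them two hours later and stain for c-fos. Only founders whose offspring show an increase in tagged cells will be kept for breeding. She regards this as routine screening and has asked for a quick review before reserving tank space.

The vehicle comparison is sound, but the rule for keeping founders could eliminate good ones. Gs-DREADD activation in mouse AgRP neurons raises phosphorylated CREB (pCREB) without a detectable c-fos increase at two hours, possibly because Fos induction there needs an additional signal. The receptor still drives days of feeding. Fish neurons might show the same separation or a perfectly good c-fos response, and the screen as written cannot distinguish an unsuitable marker from a dead receptor.

She should first split about three expressing clutches between agonist and vehicle, with feeding and handling matched, and expose receptor-free siblings to agonist too. Larvae from each group should be stained for pCREB or c-fos, alongside known positive material to confirm that both antibodies work in fish. The measure is the percentage of tagged cells stained per larva.

pCREB is the first candidate, and if it responds, its difference and variability should determine the numbers screened. c-fos should count only if it proves to track activation. I recommend reserving tanks for every expressing founder until this pilot is scored.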